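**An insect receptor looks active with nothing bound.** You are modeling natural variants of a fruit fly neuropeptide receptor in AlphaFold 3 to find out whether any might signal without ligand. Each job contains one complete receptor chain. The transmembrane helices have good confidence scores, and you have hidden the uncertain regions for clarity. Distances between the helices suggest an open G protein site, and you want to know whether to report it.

**Possible cause.** The hidden C-terminal tail may be sitting in that site. The predictor can build the helices around it as though it were a partner, however low its pLDDT. Display every residue and check whether the occupied models are the wider ones.

**Remedy.** Shorten the submitted sequence to just past helix 8 and run the prediction again. Editing the finished coordinates cannot undo the bias. Give all variants the same endpoint and generate five models from each of 20 seeds. Confirm that helix 8 survives and that shifting the cut slightly changes little.

**Verification.** Plot the Cα distance between generic positions 3.50 and 6.36 against that between 5.58 and 8.47, before and after shortening, alongside related active and inactive structures. If the opening vanishes, the tail is implicated. If it stays, consider N-terminal docking or training bias.

**Limits.** How often insect receptors are affected is unknown, and some tail contacts may be real. Test any remaining variant difference in cells before calling it constitutive activity.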